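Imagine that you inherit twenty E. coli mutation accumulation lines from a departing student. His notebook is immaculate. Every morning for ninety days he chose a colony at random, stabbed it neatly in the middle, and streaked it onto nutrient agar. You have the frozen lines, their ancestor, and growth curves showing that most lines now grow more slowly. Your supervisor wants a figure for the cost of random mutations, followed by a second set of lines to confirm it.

Each of those growth curves comes from ninety rounds of two choices: which colony, and which cells within it. He randomized only the first. The middle of a colony is starved and is thought to favor survivors, whereas the rim favors fast growers. Keep stabbing the middle and you tend to get slower, tougher lines, so his decline probably overstates the cost. Stabbing the rim would understate it.

We know too little to apply a correction factor. Report his lines as center-picked, and compare their heat and ethanol survival with the ancestor's.

For your new lines, mark the plate before streaking and take the nearest isolated colony at a fixed age. Now comes the step that counts. Lift the whole thing, rim and all, and vortex it in 1 mL of sterile phosphate-buffered saline until the clumps are gone. Plate a suitable dilution straight away. Occasionally count viable cells per colony, N, and express decline per generation, with log₂N generations per transfer. Fast mutants still gain as colonies grow, but your hand no longer adds selection.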